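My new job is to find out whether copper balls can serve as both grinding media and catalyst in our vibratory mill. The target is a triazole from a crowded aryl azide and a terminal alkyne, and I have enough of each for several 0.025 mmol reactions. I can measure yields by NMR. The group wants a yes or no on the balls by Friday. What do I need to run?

Most people would mill the two reactants with the balls for a few hours and say no if little triazole appeared. I could trust a good yield from that run, but a bad one would leave the question open.

Copper mesh shows why. With a bulky tetraphenylethene azide and propiolamide, it gives only about 10% in three hours. Sodium ascorbate roughly triples that, metallic though the copper already is, and milling with it for eight hours more than doubles the result. I have different substrates and a different form of copper, so I might see all of that benefit or none. I need to vary both additive and time.

1. I will confirm that my azide tolerates heat and impact. I will also remove any residual sodium azide, which forms explosive products with copper or dichloromethane.

2. I will clean and dry the balls identically before every run, and hold their number, the jar and the frequency constant.

3. I will prepare four charges, each with 0.025 mmol of alkyne, 1.5 equivalents of azide and 25 µL of dichloromethane. Separate charges spare me from sampling a tiny, uneven paste.

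4. Two charges will get 5.0 mg of sodium ascorbate, or 1.0 equivalent. The other two will get none.

5. I will mill one of each kind for three hours and one of each kind for eight. The long runs are the ones I must protect if the schedule gets tight, since a no depends on them.

6. I will extract each charge completely, filter off the solids, add a known amount of internal standard and calculate the NMR yield.

7. I will compare yields at equal times to see whether ascorbate earns its place, then across times to see whether the extra five hours do.

If any condition gives a useful yield, Friday's answer is yes, with that condition attached. If both eight-hour runs are poor, I will say no and move us to another copper source.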